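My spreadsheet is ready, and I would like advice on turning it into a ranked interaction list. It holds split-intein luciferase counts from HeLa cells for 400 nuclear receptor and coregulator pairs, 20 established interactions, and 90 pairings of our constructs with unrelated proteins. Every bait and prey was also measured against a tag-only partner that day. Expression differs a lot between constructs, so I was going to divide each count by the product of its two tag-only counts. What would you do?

Use your 90 unrelated pairings to find out how much correction is needed before dividing. Plot their counts, S, against the tag-only product, B × P, on logarithmic axes. Your ratio is appropriate if the slope is near one. It can be considerably shallower, and then division swaps a preference for abundant proteins for a preference for scarce ones, leaving the ranking little better than raw counts.

Set aside 20 of those pairings across the range. Through the other 70, fit log10 S = α + β·log10(B × P). Leave out the receptor and coregulator pairs, since many may bind and would inflate the baseline.

Now add a column containing log10 S − α − β·log10(B × P), and sort it in descending order. Zero means ordinary background, and one means ten times that. Take the negatives' 95th percentile as your threshold, treating products outside their range cautiously.

The reserved pairings should scatter evenly around zero at every expression level. Since this scoring has not been widely validated, compare it with raw counts and your ratio by ROC area, using the established interactions and reserved negatives. A low score does not rule out binding.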